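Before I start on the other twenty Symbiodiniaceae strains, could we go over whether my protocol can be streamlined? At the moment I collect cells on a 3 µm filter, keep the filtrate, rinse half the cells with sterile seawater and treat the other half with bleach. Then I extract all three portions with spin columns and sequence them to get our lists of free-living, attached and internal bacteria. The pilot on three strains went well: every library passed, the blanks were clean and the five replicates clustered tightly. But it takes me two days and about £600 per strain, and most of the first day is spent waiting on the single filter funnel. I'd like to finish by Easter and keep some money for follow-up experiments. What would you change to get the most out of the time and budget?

I'd drop to three replicates and filter in parallel. Your tight pilot supports three independent cultures per strain for making lists. That cuts 15 libraries to nine and, if costs scale, saves about £240 per strain, or £4,800 overall. Check first by reanalysing the pilot with subsets of three, and keep five wherever rare taxa or subtle differences matter.

- Borrow or buy a three- or six-place manifold with funnels, or run several flasks from one pump. Keep the vacuum gentle, below about 15 kPa, so damaged cells don't leak bacteria into the filtrate.
- If clogging causes the wait, use 47 mm filters or less culture, provided pilot DNA yields leave room.
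- Stagger cultures to harvest four or five strains weekly at the same growth phase. Fractionate and bleach them fresh, then freeze at −80 °C.
- Extract in batches of 24, including a blank, with strains and fractions mixed across batches.
- Pool the roughly 180 libraries into one run with a mock community, using pilot rarefaction curves to set the depth. Ask for whole-plate pricing and book now.

Keep all three fractions, the bleach conditions and the extraction kit, so your pilot strains remain comparable. Plate-based magnetic bead extraction is only worth validating if columns become the next bottleneck. Harvesting should take four or five weeks, so leave another fortnight for repeats, plus sequencing turnaround.

Call your attached list "closely associated", with location unresolved, since rinsed cells include internal bacteria. These can also drop sharply after bleach, even in every replicate, possibly because it damages DNA inside the host or removes an abundant extracellular stage. Fix an aliquot at each harvest and put some savings towards locating key taxa by confocal FISH.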